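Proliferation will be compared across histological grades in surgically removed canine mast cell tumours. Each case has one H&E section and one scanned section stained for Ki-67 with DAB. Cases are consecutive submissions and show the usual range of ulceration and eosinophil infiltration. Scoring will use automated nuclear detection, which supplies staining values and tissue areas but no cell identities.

**Endpoint.** We will analyse strongly positive nuclei divided by tumour area in mm². Accepting any brown nucleus can overstate both percentage and density, because granulocytes frequently show weak nonspecific staining.

**Measurement.** Whole-tumour annotations will omit ulcers, adnexa, large vessels and lymphoid aggregates. Mean central nuclear DAB, scaled from 0 (darkest) to 255, will initially be classed as strong (below 70), moderate (70–120), weak (120–170) or negative (above 170).

**Calibration.** Before scoring, limits will be revised on inflamed sections to place recognisable granulocytes outside the strong class while preserving clearly labelled tumour nuclei. They will be frozen after comparison across protocols and scanners. Unstained granulocytes would imply dilution and a smaller benefit.

**Checks.** Inflammation will be rated negligible, mild or marked at under 1%, 1–10% or over 10% of tumour cell numbers. Marked cases will be flagged as unreliable and dropped in a sensitivity analysis. Granulocyte-rich overlays will be reviewed against manual counts.

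**Limitations.** The endpoint misses paler proliferating cells, so percent positive and all class totals will accompany it. Tumour specificity remains unconfirmed without double labelling, and manual hotspot cutoffs will not be used.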